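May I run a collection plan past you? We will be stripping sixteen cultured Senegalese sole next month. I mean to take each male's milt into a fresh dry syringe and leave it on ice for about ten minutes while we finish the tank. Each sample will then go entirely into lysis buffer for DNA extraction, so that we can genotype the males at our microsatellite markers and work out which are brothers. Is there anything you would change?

Your plan is fine. Dry collection matters when sole sperm have to swim afterwards, because a few minutes without extender lowers motility and shortens refrigerated life. That is why milt for motility work is drawn straight into medium. All of yours is going into lysis buffer, and a sperm cell carries the same microsatellite alleles whether or not it can still move. Whatever causes the loss of motility, it has no bearing on these genotypes. Collect into the dry syringes, finish the tank, and extract the DNA as you intended.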